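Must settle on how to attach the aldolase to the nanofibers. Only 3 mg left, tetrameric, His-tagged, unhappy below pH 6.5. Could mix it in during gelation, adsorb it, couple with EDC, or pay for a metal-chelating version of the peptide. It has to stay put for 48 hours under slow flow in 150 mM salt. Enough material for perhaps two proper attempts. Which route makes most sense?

I'd pay for the metal-chelating peptide. A tetramer carries four His tags, so it can hold on at more than one point, which greatly slows leaching. Binding also works well in 150 mM salt at a pH your enzyme likes. Simple adsorption is likely to leak over 48 hours, and EDC works best below your pH limit and can modify lysines, including the catalytic one in a class I aldolase.

Co-assemble about 5 mol% NTA peptide with the plain peptide, and check that it still forms fibers before committing any enzyme. Charge with a small excess of nickel, wash thoroughly, and equilibrate in 50 mM HEPES, 150 mM NaCl, pH 7.5. Remove any imidazole, EDTA or DTT from the enzyme, then bind for one to two hours in the cold, or overnight for a thin gel.

Spend about 100 micrograms on a pilot first, comparing fibers with and without nickel. Run your actual feed over them for 48 hours, assaying the effluent and the final solids, with free enzyme held at the same temperature to distinguish leaching from ordinary decay. That still leaves two attempts of about 1.3 mg and a reserve. If it leaks, lower the enzyme loading or raise the NTA fraction to 10%.

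The main exception is a class II, metal-dependent aldolase, because stray nickel or uncharged NTA can interfere with its catalytic metal. In that case, or if your feed contains chelators, choose entrapment, provided the peptide gels without dropping below pH 6.5. It is also the best fallback, since a large tetramer has a reasonable chance of staying in a dense gel. Start at 1 to 2% peptide, and neutralize it before the enzyme goes in, as residual TFA can make peptide stocks surprisingly acidic. Before committing to entrapment, assay a few micrograms with and without freshly dissolved, neutralized peptide, since unassembled peptide can sometimes inhibit an enzyme that tolerates the finished fibers.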